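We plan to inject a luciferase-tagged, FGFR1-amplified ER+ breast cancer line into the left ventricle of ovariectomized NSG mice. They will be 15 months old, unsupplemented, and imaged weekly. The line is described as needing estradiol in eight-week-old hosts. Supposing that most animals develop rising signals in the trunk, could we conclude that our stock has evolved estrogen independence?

You would be explaining a difference by a change in the cells, when the recipients have changed too. Any growth requirement is measured on cells and host together, and may not survive a change of either. Your reference behaviour comes from young animals, so growth in old ones could lead you to label an unchanged stock as resistant.

Mice over a year old can support ER+ metastases in both body and brain without estradiol, even after ovariectomy. Nobody knows why, and the evidence covers few lines, but yours resembles them. Run the same stock in young ovariectomized mice with and without estradiol, beside aged mice with and without ovaries. If it is unchanged, it should still respond to supplementation in the young. Meanwhile, expect systemic disease in most aged animals, image head and body separately, and set humane endpoints for body burden.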